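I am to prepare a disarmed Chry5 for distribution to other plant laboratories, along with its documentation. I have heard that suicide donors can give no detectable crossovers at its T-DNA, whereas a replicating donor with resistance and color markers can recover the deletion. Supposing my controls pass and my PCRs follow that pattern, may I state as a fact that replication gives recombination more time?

I should report which donor worked and leave the cause open. Changing donors alters selection and screening along with replication, so success cannot be credited to any one of them. A persisting plasmid may allow longer for recombination, or the markers may just expose rare recombinants among background growth. Good selection and delivery controls, with negative junction PCRs, justify switching but do not explain the failure.

For that outcome, I will write: "The deletion was recovered with a marked replicating donor. Whether replication or easier detection was responsible is unknown."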